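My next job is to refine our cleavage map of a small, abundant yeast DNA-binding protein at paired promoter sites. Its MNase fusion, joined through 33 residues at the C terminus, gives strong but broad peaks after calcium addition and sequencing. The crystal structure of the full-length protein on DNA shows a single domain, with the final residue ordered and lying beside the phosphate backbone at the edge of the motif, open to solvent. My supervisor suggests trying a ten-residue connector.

The last residue is ordered and already beside the DNA. Shortening tends to disappoint when a long flexible tail dominates the tether, and it may stop cleavage when another domain holds the terminus away. This protein has neither feature. The connector accounts for essentially all the slack, so I will go ahead with the suggestion.

1. I will join mature MNase, residues 83–231, to the C terminus through ten residues. Our existing strain will be the reference for measuring any improvement, and free nuclear MNase will provide the background.

2. After checking growth and fusion integrity, I will run genomic DNA from samples with and without calcium on a gel. For a protein this abundant, I expect smearing by about 2.5 minutes, when the free enzyme should have done little. Further strains can follow once that routine check passes.

3. I will take time points from 10 to 60 seconds and pick the one with the clearest signal over background at known targets, probably 30–40 seconds. Digesting for minutes would add background and weak-motif sites.

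4. At each base, I will multiply the number of fragment ends by genome size, divide by mapped fragments, and subtract the free enzyme value calculated the same way.

5. For each construct, I will line up strong, isolated motifs in a common orientation and average the corrected signal. That shows how wide the cut clusters are and whether one bound protein cuts on one flank, both flanks or within the motif.

6. I will read the paired sites against this single-site pattern and check the assignments by mutating one motif at a time.

Short connectors work on some proteins, though the structure cannot promise sharper peaks. If the new profile is narrower and still well above background, I will adopt the ten-residue fusion.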